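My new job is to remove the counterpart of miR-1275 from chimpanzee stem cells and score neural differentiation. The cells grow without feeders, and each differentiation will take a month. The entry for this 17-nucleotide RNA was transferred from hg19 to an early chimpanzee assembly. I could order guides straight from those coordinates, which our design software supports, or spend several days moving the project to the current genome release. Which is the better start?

What do those coordinates actually tell me? They show that a very short sequence fits one place in two unfinished genomes. Agreement between the two is little comfort, since both would lack the same hard-to-assemble repeats. If an RNA comes from such a region, its name can end up attached to an incidental match outside it.

Human miR-1275 has a chromosome 6 gene, but also lies within a transcript from the ribosomal spacer promoter, and that transcript isn't confined to humans. So I have grounds to suspect another source in my cells. I might spend months differentiating clones that still contain the RNA, and conclude that neurons don't need it.

I shouldn't assume that the repeats are responsible, either. Being transcribed is different from supplying mature RNA, and the human findings conflict. In one cell line, removing the annotated gene is enough to lose the signal.

I'll take the extra days, and use a telomere-to-telomere chimpanzee assembly. Merely converting the coordinates would carry the old assumption along, so I'll search afresh with the mature sequence, leaving off the hairpin flanks. Each hit goes on a candidate list. I can then test the annotated site by deleting it, sequencing the clones and measuring their mature RNA against the parental line. No clone goes into differentiation as a null until that measurement supports it.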